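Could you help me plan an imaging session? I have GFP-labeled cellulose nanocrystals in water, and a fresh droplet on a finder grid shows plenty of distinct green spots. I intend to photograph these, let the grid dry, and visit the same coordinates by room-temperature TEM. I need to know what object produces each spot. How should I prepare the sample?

Deposit the crystals in gelatin first. Otherwise, drying can move and clump them, making your photographs useless as a map, while drying before photography dims GFP. Gelatin keeps them separate, bright and stationary, yet visible in TEM.

Combine equal masses of 0.002 mg/mL crystals and 2% gelatin, warm at 45 °C for 15 minutes, and cool to room temperature. Leave 5 µL on the grid for 2 minutes, blot, and photograph promptly. Once it is dry, go to TEM without washing or staining, and check that neighboring spots form the same pattern.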